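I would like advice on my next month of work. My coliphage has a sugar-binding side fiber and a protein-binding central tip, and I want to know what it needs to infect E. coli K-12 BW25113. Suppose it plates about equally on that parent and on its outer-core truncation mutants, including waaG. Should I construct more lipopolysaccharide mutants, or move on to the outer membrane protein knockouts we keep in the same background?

Move on to the protein knockouts. Good plating on a core truncation can mislead when the parent carries O-antigen, because the truncation removes that layer too and may open a protein route that was blocked in the parent. BW25113, like other standard K-12 strains, already makes no O-antigen. There is no such layer for your mutations to remove, so the parent is the proper comparison and you have no need to build a mutant that preserves one.

Plate serial dilutions of one lysate on the parent and each protein knockout. Divide each mutant's titre by the parent's to get the efficiency of plating. For any knockout that resists, restore the gene on a plasmid and check that plaques return. An adsorption assay on that pair will help to connect the defect to attachment.

If the core mutants plate as you describe, conclude that the sugars they lack are not required for plaque formation on this host, and spend the month on the proteins.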